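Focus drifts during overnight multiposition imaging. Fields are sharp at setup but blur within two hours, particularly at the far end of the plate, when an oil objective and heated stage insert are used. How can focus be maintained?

The likeliest cause is thermal drift, because oil conducts heat from the plate into a cooler objective. Equilibrate everything for two to three hours, ideally with an enclosure or objective heater, and give the loaded plate 30 to 60 minutes before saving positions. Then use hardware autofocus at every position, with individual offsets.

To find any remaining problem, run near and far positions for two hours and refocus manually:

1. If refocusing restores sharpness, suspect continued drift or plate movement. Larger corrections at the far end suggest tilting or flexing, so level the insert, clamp the plate and slacken any cables or tubing.
2. If the image stays hazy or autofocus loses lock, the oil is probably running out or trapping bubbles. Spread oil rated for 37 °C along the whole route, slow the stage to about a quarter speed and use neighboring wells.
3. If autofocus fails only after long moves despite good oil contact, add intermediate positions to keep the glass within its capture range.

Without hardware autofocus, use brightfield software autofocus over about ±10 µm, updating each position every round, plus a short z-stack. If you need the whole plate and can spare some resolution, a 40x/0.95 air objective removes both the oil problem and the heat sink.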